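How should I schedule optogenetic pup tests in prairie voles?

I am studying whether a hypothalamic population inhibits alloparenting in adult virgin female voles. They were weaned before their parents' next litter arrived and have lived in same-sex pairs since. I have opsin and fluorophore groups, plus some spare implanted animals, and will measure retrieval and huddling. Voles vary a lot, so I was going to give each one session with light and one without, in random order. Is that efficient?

Random order gives half your females their first pup encounter without stimulation, and that experience may not wash out. In virgin mice, one such encounter can establish parenting that perifornical urocortin-3 activation no longer overrides. If voles behave similarly, that half will dilute your effect.

Keep them away from pups, including during tether habituation, and skip any screening. Run ON, OFF, ON at fixed intervals, such as daily, with identical light in controls. Offer two young pups opposite the nest for five minutes from first snout contact, stopping immediately for a bite.

Test the group-by-session interaction for retrieval and huddling, keeping non-retrievers with censored latencies. Look for the deficit mainly in the second ON session, when controls should have improved with practice. Verify that they do, check locomotion, and compare groups during OFF for carryover.

The evidence is thin and comes from one mouse circuit, so use your spare animals to pilot both starting orders. If stimulation works only in females that started with it, order matters in your voles too.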